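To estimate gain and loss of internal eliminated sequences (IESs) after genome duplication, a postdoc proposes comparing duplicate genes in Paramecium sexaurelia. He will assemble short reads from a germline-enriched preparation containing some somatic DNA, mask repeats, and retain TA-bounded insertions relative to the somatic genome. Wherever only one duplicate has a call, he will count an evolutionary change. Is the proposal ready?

Each call arises when a contig carries an IES through masking, alignment and a boundary test, while a blank records either true absence or a failure along the way. In P. tetraurelia, a few percent of IESs go uncalled, including pairs a nucleotide or a few apart. He should expect similar gaps here and check, since a gap can mimic evolutionary change.

Such pairs might fuse into one insertion with unacceptable boundaries, be masked as repeats, or be left out of contigs built from mixed DNA. None of these is a clear favourite, and they need different repairs.

He should align the raw reads to the somatic genome, locate uncalled pileups of alignment ends exceeding about a tenth of mean depth, and inspect a few dozen at every stage. Simulated pairs and matched singles should accompany them. Fusion followed by rejection would justify testing a split into two TA-bounded deletions that exactly restore the somatic sequence. Absence from contigs would justify trying local reassembly.

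He should proceed, but score any duplicate with a read-only site as unresolved.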